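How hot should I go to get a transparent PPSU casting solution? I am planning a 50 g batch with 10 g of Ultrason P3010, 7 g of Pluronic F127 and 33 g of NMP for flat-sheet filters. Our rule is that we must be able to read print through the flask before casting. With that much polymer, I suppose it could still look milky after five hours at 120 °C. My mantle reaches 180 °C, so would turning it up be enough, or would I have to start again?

Leave the mantle at 120 °C and find some space in a freezer suitable for solvents. Your recipe is 20 wt.% PPSU with 14 wt.% additive, and it will be very turbid even when the pellets have gone. Turning up the heat helps with slow dissolution, but this mixture demixes on heating. The milky liquid is two-phase from room temperature to about 200 °C, so nothing your mantle can do will clear it. Chilling it and letting it come back to room temperature will.

The order matters, because all the hot work has to come first.

1. Stir the ingredients at 120 °C and 800 rpm for 5 hours.
2. Degas at 60 °C for 12 hours, then let the flask cool on the bench. It will fail your print test at this point, which is normal.
3. Stopper it tightly and chill it to about −16 °C. Start with overnight, though that time is only an estimate.
4. Stand it at 20–25 °C until it has reached room temperature. Leave the stopper in to keep condensation out, and do not hurry it with a warm bath.
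5. Do your print test now. If some haze is left, try a longer spell in the cold.
6. Once it is clear, cast promptly at room temperature.

The tempting mistake comes at the very end, when you have a thick solution and want to warm it so that it pours better or loses a few bubbles. Doing that invites the demixing you have just got rid of.

The clarity also may not last on the shelf. If you ever need to store a batch, watch one chilled and one unchilled sealed vial at room temperature for several days to see what happens. For this batch, have your plates and bath ready and cast on the day it clears.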